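A membrane biochemist would naturally expect one vesicle recipe to serve two related proteins. Yet the yeast complex CORVET, which links membranes, can look inert on vesicles that satisfy its cousin HOPS. Among other things, it needs five to ten times as much of one signalling lipid.

Microscopists meet something similar. A gold label that displays bacteria beautifully barely reveals the droplets of membrane they shed, probably because these gather too little metal. Heavier staining brings them out. In both fields, conditions suited to the easy target conceal the difficult one.

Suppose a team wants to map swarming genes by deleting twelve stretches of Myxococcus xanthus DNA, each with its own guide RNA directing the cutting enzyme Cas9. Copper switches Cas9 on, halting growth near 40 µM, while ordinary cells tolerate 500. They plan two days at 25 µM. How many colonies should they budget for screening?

Twelve unequal guides will share one gentle setting, so some may fall below detection. These are the team's CORVETs, probably short of Cas9. Even a large screen could miss their deletions, making dispensable DNA seem essential.

Living cells cannot take a stronger dose indefinitely, but this bacterium survives one generation at several times its growth limit. Before abandoning any guide, the team should give washed, previously uninduced cells 200 µM copper for four hours, then allow five to seven days on inducer-free plates. Rescued guides may manage only around 1%, so the budget should be about 300 colonies each.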